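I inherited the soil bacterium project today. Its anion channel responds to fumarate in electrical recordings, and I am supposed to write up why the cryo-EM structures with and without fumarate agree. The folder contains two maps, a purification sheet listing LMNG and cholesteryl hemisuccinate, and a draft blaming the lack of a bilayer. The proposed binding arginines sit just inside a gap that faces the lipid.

Two maps can agree because the same competitor occupies both samples. Cholesteryl hemisuccinate (CHS) carries a carboxylate, as fumarate does, and could reach those arginines through the gap, trapping a lipid-plugged pore. I am extrapolating from one malate channel, so I need a direct check. I will purify without CHS from extraction onward, image with and without fumarate, and classify on pore and lipid density without symmetry. The bilayer explanation can wait for that result. For now, I can write only that we detected no fumarate-dependent change with CHS present.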